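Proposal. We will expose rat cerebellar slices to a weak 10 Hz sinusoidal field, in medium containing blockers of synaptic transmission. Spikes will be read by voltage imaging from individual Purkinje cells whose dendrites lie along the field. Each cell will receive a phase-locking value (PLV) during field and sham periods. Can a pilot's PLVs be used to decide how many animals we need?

Review. Electrical pickup is the customary objection, but these spikes are recorded optically.

A pooled score could still mislead the calculation if it merged opposing responses. In thalamus, cerebellar stimulation often produces two firing peaks half a cycle apart, which cancel in PLV and call for phase doubling. The probable source is converging output from Purkinje cells that face different ways.

Nothing converges here. With synapses blocked, each cell answers to its own polarisation, and a weak field depolarises its soma once per cycle. Each is also scored separately. Use ordinary PLV, match spike counts between field and sham, and base the sample size on how the paired difference varies between animals.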